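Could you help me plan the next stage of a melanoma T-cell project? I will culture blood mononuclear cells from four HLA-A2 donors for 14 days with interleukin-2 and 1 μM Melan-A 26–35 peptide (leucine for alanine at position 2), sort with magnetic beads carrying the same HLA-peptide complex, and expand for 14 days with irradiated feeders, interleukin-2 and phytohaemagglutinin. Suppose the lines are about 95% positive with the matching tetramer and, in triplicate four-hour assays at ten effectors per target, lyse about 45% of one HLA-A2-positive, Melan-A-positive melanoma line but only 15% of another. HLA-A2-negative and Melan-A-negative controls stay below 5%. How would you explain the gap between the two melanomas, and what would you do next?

Your cells were selected on the analogue, so some may recognise natural Melan-A poorly. However, the substitution mainly improves HLA anchoring, and 45% lysis with clean controls argues strongly for recognition of the natural epitope. The same effectors face both melanomas, so analogue bias alone cannot explain the gap, although modest avidity could magnify a difference in presentation.

Being positive for both markers does not make the targets equivalent. They can differ severalfold in Melan-A, surface HLA-A2 and processing, and immunoproteasomes generate this epitope poorly. They may also differ in adhesion or resistance to killing, which your negative controls would not cancel. Check spontaneous and maximum release for each, although labelling differences are unlikely to explain 30 points if those values are sound.

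Most likely, your lines are tumour-reactive and the second melanoma displays less natural peptide. I would measure Melan-A and surface HLA-A2, then repeat the assay at several effector ratios, with and without natural 26–35 peptide pulsed onto both targets. If pulsing closes the gap, antigen supply is limiting. If it does not, measure CD107a or interferon-gamma: strong activation with poor lysis indicates resistance to killing, while weak activation points to low HLA-A2, poor adhesion or inhibitory signals.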